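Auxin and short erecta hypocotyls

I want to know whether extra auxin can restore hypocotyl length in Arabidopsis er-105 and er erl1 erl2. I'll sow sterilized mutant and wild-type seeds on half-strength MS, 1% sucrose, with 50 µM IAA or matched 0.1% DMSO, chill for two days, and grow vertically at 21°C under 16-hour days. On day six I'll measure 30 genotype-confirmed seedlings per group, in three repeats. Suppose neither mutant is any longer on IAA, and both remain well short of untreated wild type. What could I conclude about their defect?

I am comparing each mutant on IAA with itself on DMSO, so the solvent cancels. But the treatment does more than replace any missing auxin. Elongation responds to auxin with an optimum, and 50 µM from germination is a very large dose, roughly a thousand times what inhibits root growth. I would expect severely stunted roots, increased ethylene production and hypocotyls that are unchanged or shorter. Light-grown hypocotyls tolerate more auxin than roots, and IAA decays on illuminated plates, but I cannot count on that to bring this dose into the promoting range.

Could I cancel the inhibition using wild type on IAA? Only if it affected all genotypes equally, and that depends on their starting auxin levels and sensitivity, which are the very things in question. An auxin-deficient mutant could be pushed past its optimum and end up as short as before. If treated wild type also shortens, that would flag an inhibitory dose without revealing what a lower one would do.

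So I could conclude only that continuous 50 µM IAA does not restore length. I could not conclude that the defect is auxin-independent or lies downstream of auxin supply, because overdose could readily give this result even in a rescuable mutant. I would germinate without hormone, then transfer seedlings to roughly 0.01–10 µM IAA under yellow-filtered light. Alongside, I would use about 1–5 µM picloram or growth at 28°C, confirming that wild type elongates. Failure to rescue would become informative under those conditions.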